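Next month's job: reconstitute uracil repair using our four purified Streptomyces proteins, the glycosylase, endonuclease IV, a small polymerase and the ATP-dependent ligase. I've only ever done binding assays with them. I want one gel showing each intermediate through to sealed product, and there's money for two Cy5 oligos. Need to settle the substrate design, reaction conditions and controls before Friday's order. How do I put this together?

Order the same 40-mer twice, with uracil at position 18, one with 5′ Cy5 and one with 3′ Cy5, both HPLC purified. The first shows incision, extension and ligation, while the second follows dRP removal. Add an unlabelled complement with G opposite U, and anneal it in 1.5-fold excess.

Start with 50 nM duplex in 20 µl of 50 mM HEPES, pH 7.5, 50 mM KCl, 5 mM MgCl₂, 1 mM DTT, 1 mM ATP, 50 µM dCTP and 0.1 mg/ml BSA. Try 10 nM glycosylase and endonuclease and 100 nM polymerase and ligase for 30 minutes at 30°C, then titrate.

For each label, run substrate alone, cumulative enzyme additions, and complete reactions lacking polymerase or dCTP. Heat an extra glycosylase-only sample in 0.1 M NaOH to reveal abasic sites. Stop with EDTA and run 20% urea PAGE. Stabilise abasic and dRP intermediates with fresh 100 mM borohydride on ice, but pilot this, because it can bleach Cy5, as can hot alkali. If possible, choose FAM for the 3′ label.

Sealed product comigrates with substrate, so place the uracil within a restriction site that repair restores, or show resistance to fresh glycosylase and endonuclease.

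The likeliest stall is dRP removal, which none of your proteins may perform. Your ligase might, but judge that in the complete reaction with extension confirmed, since, like Bacillus subtilis LigD, it may need the gap filled first. Order Pol β and T4 ligase on Friday too, as rescue controls.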